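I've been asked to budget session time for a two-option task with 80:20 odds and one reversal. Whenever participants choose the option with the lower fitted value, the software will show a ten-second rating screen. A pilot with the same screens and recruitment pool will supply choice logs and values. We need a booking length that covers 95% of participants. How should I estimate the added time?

The trigger is the standard exploration score, and that makes me pause, because a count fed by two processes overstates either one. After reversal, habit can keep people on their old favourite for dozens of trials beyond the point where values cross. A strongly habitual person will trigger many screens without being any more exploratory.

But that only causes an error if I attribute the count to exploration. I am estimating minutes, and a screen takes ten seconds whatever prompted the choice. Habitual choices belong in my total.

I'll count all lower-value choices for each pilot participant, multiply by ten seconds, and add that person's remaining session time. Then I'll take the 95th percentile of the totals and round up to the next booking slot.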